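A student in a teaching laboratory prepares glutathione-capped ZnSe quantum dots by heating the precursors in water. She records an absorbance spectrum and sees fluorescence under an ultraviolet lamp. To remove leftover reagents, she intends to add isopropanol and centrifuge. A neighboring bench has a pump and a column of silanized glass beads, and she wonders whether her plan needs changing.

Question 1. When is precipitating first a mistake?

It is a mistake when hydrophobic dots in octadecene are to be retained on beads. Precipitates do not adhere alone, so methanol is used to keep a dot-bearing oil coating in place.

Question 2. Does that concern apply here?

It does not, because her dots were made in water. The mixture contains no oil that could coat the beads.

Question 3. How should she proceed?

She should add isopropanol until turbidity persists, centrifuge, discard the supernatant and redisperse the pellet in water, just as she intended.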